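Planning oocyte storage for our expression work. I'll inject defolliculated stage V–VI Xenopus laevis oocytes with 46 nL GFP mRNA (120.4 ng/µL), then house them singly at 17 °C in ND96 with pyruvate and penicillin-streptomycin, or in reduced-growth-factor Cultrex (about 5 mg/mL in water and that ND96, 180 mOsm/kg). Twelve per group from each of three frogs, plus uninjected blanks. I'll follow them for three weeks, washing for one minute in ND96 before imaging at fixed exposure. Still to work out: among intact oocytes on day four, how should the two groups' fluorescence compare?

We are putting about 5.5 ng of mRNA into every oocyte, so both groups start with the same generous template supply. The camera sees mature GFP in the outer layer of an opaque cell, plus autofluorescence. By day four, that signal reflects several days of accumulation of a stable protein.

Could the gel change translation? It would have to restrict exchange or stress the cells for a good part of those four days. At 5 mg/mL, however, it is about 99.5% aqueous medium, through which oxygen, salts and pyruvate diffuse readily. The matrix stays outside, while the ribosomes and yolk reserves are already inside. Its 180 mOsm/kg is only roughly 10% below ordinary ND96, within what these oocytes tolerate. We have little reason to expect a substantial effect.

Could something imitate or hide the signal? Residual gel might add background or scatter, but a thin, nearly transparent film after washing should matter little beside strong GFP expression. If there were no expression, injected oocytes would look like uninjected blanks from the same housing, so those give us our subtraction. The pigmented animal hemisphere can hide much more light than the gel, so we should image the same face each time.

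Among intact oocytes on day four, we should therefore expect about equal background-corrected fluorescence in Cultrex and ND96, both well above blanks, with any difference probably smaller than the variation between frogs. If the gel helps storage, we are more likely to see that in how many oocytes remain intact over the following weeks.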